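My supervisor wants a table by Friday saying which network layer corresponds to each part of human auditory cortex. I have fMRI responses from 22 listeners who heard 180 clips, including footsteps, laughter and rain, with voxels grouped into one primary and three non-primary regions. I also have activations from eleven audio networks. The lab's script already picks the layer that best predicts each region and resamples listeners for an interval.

That interval only covers changing the listeners. A layer can replicate almost perfectly yet lose under another metric, because regression can downweight features cortex lacks, while representational similarity analysis (RSA) counts them.

So I'll also choose layers by RSA, rank-correlating layer and region dissimilarities between clips. Across network-region pairs, I'll correlate depths between metrics, then between listener halves within each metric. If only the halves agree well, more listeners probably won't help. Friday's table gets an unqualified layer only where both agree. Our conclusion may simply be that non-primary cortex sits deeper.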